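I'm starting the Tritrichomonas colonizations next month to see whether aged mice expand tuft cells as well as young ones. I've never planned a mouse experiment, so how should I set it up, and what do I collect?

Run four groups: young (2 to 3 months) and aged (18 to 22 months) mice, each given protists or vehicle. Start with about eight per group, plus two spares per aged group. Aged controls matter because baseline tuft numbers may differ.

Confirm animal approval and order now, since aged mice can be scarce. Match strain, sex, source and diet, and allow two weeks to acclimate. Screen everyone by fecal PCR, as old mice may already carry Tritrichomonas. Use at least three cages per group, handle controls first, and never regroup adult males, because they fight.

Isolate protists from donor cecal contents by filtering, washing in PBS and using a 40/80% Percoll gradient. Sorting gives a cleaner inoculum if available. Gavage about one million motile protists in 100 to 200 microliters promptly, using the same preparation for both ages. Weigh weekly, check pellets at days 7 and 14, and harvest at day 21, mixing groups across harvest days.

From each mouse, collect:

- The last centimeter of ileum, immediately frozen or placed in RNAlater, for Dclk1, Trpm5, Pou2f3 and Il13 qPCR.
- The adjacent 8 to 10 cm, flushed, Swiss rolled and fixed overnight in 4% paraformaldehyde for DCLK1 staining.
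- Weighed cecal contents for protist counts, to distinguish poor colonization from a poor response. Pellets confirm colonization but can miss a lower cecal load.
- Frozen cecal contents and spare jejunum for follow-up, noting any tumors or illness.

Your main readout is tuft cells per millimeter of epithelium, counted blind across 30 to 50 well-oriented crypt-villus units. Average per mouse and test the age by colonization interaction, accounting for cage. If aged mice respond weakly, a later cohort at six weeks will show whether they are simply slower.

Before using the aged animals, rehearse gavage, dissection and staining on a few young mice with an experienced colleague. Euthanize and dissect one at a time, because gut tissue deteriorates within minutes.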